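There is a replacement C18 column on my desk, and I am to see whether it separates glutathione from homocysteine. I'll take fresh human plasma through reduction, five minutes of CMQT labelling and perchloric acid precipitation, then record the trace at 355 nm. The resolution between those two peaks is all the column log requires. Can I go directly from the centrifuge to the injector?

These peaks arise when CMQT tags free thiols, which happens before the acid goes in. HPPTCA, the cysteine adduct of pyridoxal phosphate, behaves differently: its peak grows for about five hours afterwards. If I were measuring it, I'd keep samples and calibrators at room temperature with label and acid for that long before spinning.

Today I only need glutathione and homocysteine, and both derivatives will already have formed. I'll spin out the protein, inject immediately and enter the resolution in the log.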